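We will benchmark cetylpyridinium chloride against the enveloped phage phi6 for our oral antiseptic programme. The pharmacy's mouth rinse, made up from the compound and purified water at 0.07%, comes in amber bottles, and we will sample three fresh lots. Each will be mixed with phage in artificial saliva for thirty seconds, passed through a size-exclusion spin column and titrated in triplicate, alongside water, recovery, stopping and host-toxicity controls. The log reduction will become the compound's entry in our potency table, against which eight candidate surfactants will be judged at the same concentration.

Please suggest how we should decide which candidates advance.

Your benchmark looks sound. A finished mouth rinse could mislead if alcohol, flavour oils or other surfactants contributed to the killing, but yours contains only cetylpyridinium chloride and water, so the effect can fairly be entered under the compound's name. Some may adsorb to the bottle, though at roughly 2 mM that loss should be negligible. More may bind to any mucin in the artificial saliva, which is a relevant handicap for an oral antiseptic.

The column is the less predictable step. Micelles could travel through with the phage and continue acting beyond thirty seconds, or harm the bacterial lawn, while phage left in the resin would be counted as killed. Your stopping, host-toxicity and recovery controls address these possibilities as each surfactant goes through the assay. Clumping of live phage could also lower plaque counts, but at this concentration I would expect envelope disruption to dominate, and would not add an experiment for it.

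The likelier difficulty for selection is that the benchmark may leave no plaques. Its entry would then be a lower bound, and candidates reaching the same limit would be tied. Equal percentage concentrations also mean different molarities, so the table will describe performance at 0.07%, a reasonable basis for choosing rinse ingredients. Triplicate titrations mainly measure counting precision, making the spread across the three lots your better, if rough, guide to how large a difference matters.

I would run the assay as planned and fix the advancement rule beforehand. Advance any candidate whose controls pass and whose mean log reduction is no more than half a log below the benchmark's, widening that margin to the range across lots if it is larger. If the benchmark reaches the detection limit, apply the margin to that limit and advance the tied candidates together, without ranking them.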